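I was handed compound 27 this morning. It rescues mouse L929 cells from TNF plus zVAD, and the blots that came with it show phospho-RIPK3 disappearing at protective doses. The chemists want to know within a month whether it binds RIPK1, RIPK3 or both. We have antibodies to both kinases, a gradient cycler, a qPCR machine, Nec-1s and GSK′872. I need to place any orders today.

My first thought is a cellular thermal shift assay (CETSA) with one reference per kinase. Nec-1s will stabilize RIPK1, but I should expect the GSK′872 curve for endogenous RIPK3 to lie on top of vehicle, even at 20 µM. If a known binder looks blank, a blank for compound 27 tells me nothing. The phospho-RIPK3 blots cannot decide it either, since blocking RIPK1 upstream removes that band too.

GSK′872 does shift and inhibit purified RIPK3, so today's order is for recombinant mouse kinase domains.

First, I will mix 6–12 µg of each with SYPRO Orange in 25 µl and heat from 25 to 80 °C at 1 °C per minute. Compound 27 goes in as threefold dilutions from 30 µM, alongside vehicle and, for RIPK3, 30 µM GSK′872.

Second, I will cut each trace after its peak, fit a Boltzmann sigmoid for the melting temperature, Tm, and subtract vehicle. Fitting ΔTm = ΔTmax × C/(K + C) against concentration C gives K, an apparent affinity that may exceed the enzymatic IC50 more than tenfold.

Third, I will confirm by ADP detection, using 10 nM RIPK3 or 200 nM RIPK1 with 10 µM ATP for four hours. Wells with 1 µM GSK′872 define full RIPK3 inhibition.

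Fourth, I will test cellular RIPK1 engagement by CETSA beside Nec-1s, with 20 µM compound for one hour and three minutes of heating across 44–52 °C. If I add RIPK3, I will start at 49–57 °C and recenter on vehicle. The evidence for the missing shift is limited and its cause unknown, so I would pursue any reproducible movement.

If compound 27 neither shifts nor inhibits purified RIPK3 while GSK′872 does both, I can tell the chemists that it probably spares that kinase domain.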